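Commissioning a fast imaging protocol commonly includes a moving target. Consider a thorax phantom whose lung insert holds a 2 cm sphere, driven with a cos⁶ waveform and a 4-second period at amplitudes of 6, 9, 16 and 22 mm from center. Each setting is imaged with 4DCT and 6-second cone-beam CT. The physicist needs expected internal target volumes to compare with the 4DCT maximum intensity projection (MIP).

Predict the MIP volume at 6 and 9 mm, but only about 5 cc at both 16 and 22 mm. For this sphere, agreement holds through 10 mm and then fails abruptly. From 15 mm onward, use 1.2 times the static volume πd³/6, which is about 40% of the MIP or less. Assuming gradual shrinkage overpredicts badly, because briefly visited positions appear in too few projections, leaving little to contour beyond the exhale position. Never accept that remnant as the motion envelope. These limits rest on one target size and scanner model, so measure intermediate amplitudes locally.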